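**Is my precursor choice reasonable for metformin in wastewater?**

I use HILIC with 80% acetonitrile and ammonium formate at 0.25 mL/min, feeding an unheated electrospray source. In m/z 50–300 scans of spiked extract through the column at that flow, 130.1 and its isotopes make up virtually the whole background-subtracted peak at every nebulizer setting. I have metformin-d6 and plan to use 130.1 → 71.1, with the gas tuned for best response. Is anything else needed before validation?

**Accepted answer**

Your choice is sound, and you can proceed with ordinary tuning.

The concern with small amines in acetonitrile-rich eluent on an unheated source is that higher nebulizing gas and LC flow can move the signal into [M+ACN+H]⁺. When that happens and strong drying fails to reverse it, the adduct may be the better precursor. For metformin it would appear at 171.1. Your scans covered that mass, through the column, at your working flow and across the gas settings, and essentially everything stayed at 130.1. You therefore have no hidden adduct signal to recover.

I would finish the method as follows.

1. Keep [M+H]⁺ as the precursor. Optimize collision energy for 130.1 → 71.1 and add 130.1 → 60.1 for confirmation.
2. Select 136.1 for metformin-d6 and choose the corresponding fragment from its product spectrum. Add the same amount to every sample and calibrator before preparation.
3. Adjust the nebulizing gas while injecting a low-level extract. Choose the setting that gives the best reproducible signal-to-noise ratio, tune the drying conditions, and save those values for all runs.
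4. Calibrate on the ratio of analyte area to internal standard area, with standards spanning your reporting limit and your highest expected sample.
5. Assess recovery and matrix effects in several wastewaters. Run unspiked portions as well, because sewage usually contains metformin already. Include procedural blanks and a blank after the top standard.
6. Prepare replicates at the reporting limit in a comparable matrix with negligible metformin. Check for accuracy within ±20% and a CV no higher than 20%, and confirm that retention times and ion ratios match the standards.

If you later change the source, or substantially increase the flow or acetonitrile content, repeat the full scan. For the conditions you describe, go ahead and validate on 130.1.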